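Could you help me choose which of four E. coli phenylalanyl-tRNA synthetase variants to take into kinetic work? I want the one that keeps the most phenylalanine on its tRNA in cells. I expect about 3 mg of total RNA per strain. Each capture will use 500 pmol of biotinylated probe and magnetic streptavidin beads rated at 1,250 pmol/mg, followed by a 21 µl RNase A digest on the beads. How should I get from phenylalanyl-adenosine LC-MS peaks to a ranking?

Start every strain at 0.5 mg of beads and the same RNA input. That mass is rated for 625 pmol, which already covers your probe. Going to 1 mg for safety costs about 60% of the signal in a digest this small, so your best variant could rank last merely because its tube received more beads. An internal standard added after bead removal won't correct that.

Before ranking, confirm the amount for your beads, since the penalty is established for only one product. Divide one RNA preparation between 0.5 and 1 mg, in replicate. For each digest, sum the 2′ and 3′ isomer areas, divide by the internal standard's area, and multiply by total supernatant volume over aliquot volume. Adopt the mass with the higher value.

If the weakest strain is hard to measure from 250 µg of RNA, move all four to 500 µg, which should give about three quarters more signal. Then run replicate cultures with both amounts fixed, and take forward the variant with the highest normalized signal.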